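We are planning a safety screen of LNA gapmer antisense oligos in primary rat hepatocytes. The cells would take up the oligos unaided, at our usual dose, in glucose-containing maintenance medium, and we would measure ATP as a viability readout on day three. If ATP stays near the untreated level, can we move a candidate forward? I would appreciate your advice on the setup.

A quick pass could mislabel a harmful oligo. In calcium-dosed Huh-7 hepatoma cells, one gapmer with a mouse-hepatotoxic liver-targeted form kills substantially less in glucose than in galactose. Your hepatocytes need not share that behavior, so test them first.

Plate untreated, hepatotoxic-gapmer and tolerated single-stranded-gapmer wells in your medium and in a glucose-free match with 10 mM galactose. Use your usual dose. At 72 hours, subtract blanks and normalize to each medium's untreated wells. If neither shows toxicity, check uptake and extend exposure. Screen where the controls separate better while untreated and tolerated cells remain healthy, keeping glucose in a tie.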